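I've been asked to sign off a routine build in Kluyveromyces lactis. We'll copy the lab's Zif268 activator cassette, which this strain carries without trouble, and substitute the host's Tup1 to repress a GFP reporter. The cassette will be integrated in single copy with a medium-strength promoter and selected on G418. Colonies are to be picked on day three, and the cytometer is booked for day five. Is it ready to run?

The schedule assumes that a binding protein proven with one effector is safe with the opposite one. But a protein with a short target sequence also occupies unintended sites, and what happens there changes with the effector. Surplus expression of a few genes is often bearable. Silence at one essential gene is not.

With a genome of about 11 megabases, I estimate 80 chance copies of a nine-base site, give or take a good deal for base composition and mismatches. If Zif268 puts Tup1 beside the wrong one, day three brings nothing to pick and the booking is wasted.

In S. cerevisiae this very swap turns a tolerated activator into a fusion that yields no pickable colonies, even at moderate, low-copy expression. Off-target repression probably explains it. On TetR, with its 19-base operator, Tup1 represses well and colonies grow normally. That evidence is thin, and K. lactis has different chance sites, so here I have grounds for suspicion only.

I won't sign it off yet. I'll add a TetR version, ordered as TetR, SV40 nuclear localisation linker, Tup1, along with a reporter carrying four tet operators. Both fusions and an empty cassette will go in on the same day. If my suspicion is right, only the Zif268 plates should lag. I'll book the cytometer once I have a repressor strain growing at the control's pace, and use TetR by default.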